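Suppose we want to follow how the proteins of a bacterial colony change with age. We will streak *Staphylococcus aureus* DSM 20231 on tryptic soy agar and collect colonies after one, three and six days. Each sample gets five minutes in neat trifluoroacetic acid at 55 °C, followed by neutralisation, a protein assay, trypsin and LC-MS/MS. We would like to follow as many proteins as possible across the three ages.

I would change the lysis before streaking a single plate. With this strain grown on agar, the acid treatment gives you only about a third of the peptide identifications that bead-beating does. That leaves much less evidence from which to build a time course.

Would you notice at the bench? Probably not. Nothing detectable grows from the lysate, and the protein assay looks broadly normal. But those tests tell you about survival and bulk protein, and neither tells you how many peptides you will identify.

So wash the cells in PBS, suspend them in 500 µL of 2% SDS and heat them at 95 °C for 10 minutes. Beat them with 0.1 mm silica beads at 6.5 m/s, three times for 45 seconds, resting for 90 seconds between bursts. Spin down the debris, then clean up and digest the supernatant on magnetic SP3 beads.

You might be tempted just to put beads in the acid. Nobody knows where the loss occurs, so that might not help. Move all three colony ages to the complete SDS workflow.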